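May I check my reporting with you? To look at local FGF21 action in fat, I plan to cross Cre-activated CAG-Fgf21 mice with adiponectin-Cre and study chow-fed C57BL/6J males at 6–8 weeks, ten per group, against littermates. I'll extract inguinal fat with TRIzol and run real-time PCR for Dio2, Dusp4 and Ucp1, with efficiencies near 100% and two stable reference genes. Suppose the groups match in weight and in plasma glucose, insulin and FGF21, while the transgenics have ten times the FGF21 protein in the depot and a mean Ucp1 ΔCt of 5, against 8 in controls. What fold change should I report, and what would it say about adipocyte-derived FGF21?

Report about an eightfold increase in Ucp1 mRNA, which supports adipocyte-derived FGF21 acting locally to promote a browning response in inguinal fat. The ΔΔCt is 5 − 8 = −3, and with efficiencies near 100%, that gives 2³ = 8.

Now, FGF21 is a hormone, so could it be spilling out of the fat, or coming from stray transgene expression in liver, and acting through the brain and sympathetic nerves? Either route would need more FGF21 in the circulation, and your plasma levels match. Adiponectin-Cre is also highly selective for adipocytes, and the matched weight, glucose and insulin give no hint of a systemic shift. With ten times the protein in the depot itself, and adipocytes carrying FGFR1c and β-Klotho, autocrine or paracrine action is the sensible reading.

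I'd calculate the statistics on the individual ΔCt values and convert the confidence interval to fold change. Then I'd write, “Adipocyte FGF21 overexpression increased inguinal Ucp1 mRNA approximately eightfold without raising circulating FGF21, consistent with local action.”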